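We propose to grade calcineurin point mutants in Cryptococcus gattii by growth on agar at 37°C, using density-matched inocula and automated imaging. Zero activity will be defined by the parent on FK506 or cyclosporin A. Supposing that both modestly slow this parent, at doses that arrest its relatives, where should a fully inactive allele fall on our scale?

Uneven inocula would be a reviewer's usual complaint, but density matching covers that.

My concern is a baseline vouched for by two measurements that are not independent. One fault can then produce convincing agreement. A fluorescent reporter and its validating antibody, for instance, overlap almost perfectly if the antibody binds the reporter itself.

Here both drugs, although they have different binding partners, may inhibit this parent incompletely. Your zero would sit too high, and partly active alleles would be scored as dead.

Expect an inactive allele to fall below that zero, because inhibitors can understate a tolerant strain's dependence. Define the baseline with two independent catalytic-subunit deletions in this background, spotted in fivefold dilutions at 24°C and 37°C for 48 hours. Their residual growth on agar may not persist in liquid, so confirm the grades in triplicate shaken cultures for up to 96 hours.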